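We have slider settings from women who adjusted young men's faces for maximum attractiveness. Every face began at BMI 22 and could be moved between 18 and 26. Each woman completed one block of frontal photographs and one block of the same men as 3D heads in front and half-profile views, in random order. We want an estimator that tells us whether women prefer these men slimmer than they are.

Estimate the departure from 22 separately for each format. To see why, write woman i's average photograph setting as P(i) = m + r(i) + error, where m is the photographic optimum and r(i) is her personal taste, which averages zero across women. Her 3D setting is T(i) = m + d + r(i) + error, where d is the effect of format.

Averaging everything with equal weights estimates m + d/2, which describes neither display unless d is negligible. Expect d to be roughly 1.4 BMI units, far more than a change of rater group or prototype faces usually contributes. If m were 20.6, the 3D optimum would be 22.0, yet the pooled 21.3 would suggest a general wish for slimming.

Subtraction cancels personal taste: T(i) − P(i) = d + error. Average these differences to estimate d, then test mean P and mean T against 22 individually. Inspect the trial distributions too, since random settings also average 22.

Rely on your own d, because the expected size rests on few young white male faces. It cannot tell you which display better reflects real life.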